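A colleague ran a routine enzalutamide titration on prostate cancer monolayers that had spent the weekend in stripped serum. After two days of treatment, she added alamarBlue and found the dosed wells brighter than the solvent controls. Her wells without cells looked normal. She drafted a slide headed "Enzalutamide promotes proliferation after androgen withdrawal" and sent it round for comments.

Measure DNA or count cells in matched wells at every dose before keeping that heading. In deprived monolayers, enzalutamide can brighten alamarBlue without adding cells, with DNA and ATP flat or slightly reduced. Her blanks cannot catch this, because the extra dye reduction requires cells.

She should subtract background, normalize both readouts to stripped-serum vehicle, and divide relative fluorescence by relative DNA. A ratio repeatedly above one means greater reducing activity per unit DNA. Evidence across lines is sparse, so her own check decides, and only increased DNA or counts would justify "proliferation".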